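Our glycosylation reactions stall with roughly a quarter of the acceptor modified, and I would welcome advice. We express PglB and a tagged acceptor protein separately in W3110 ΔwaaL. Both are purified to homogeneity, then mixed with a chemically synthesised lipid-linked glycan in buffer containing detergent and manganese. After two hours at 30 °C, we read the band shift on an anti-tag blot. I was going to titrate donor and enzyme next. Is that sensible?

Yes, go ahead with the titrations. Your strain would deserve attention if glycan assembly and transfer took place inside it, because the O-antigen genes remaining in K-12 can lower conversion even after waaL is removed. Your reaction uses pure proteins and a synthetic donor, so the products of those genes are absent. Deleting wbbH through wbbL would address nothing here.

1. Hold the acceptor constant and raise the donor from equimolar to a substantial excess, making sure it dissolves fully.
2. At the best donor level, vary PglB and take a time course.
3. Split a stalled reaction and add fresh enzyme to one half and fresh donor to the other. Renewed transfer points to what was limiting.
4. If neither helps, check the detergent concentration, any chelator carried over from purification, and the accessibility of the acceptor site.

Score each reaction on an unsaturated blot as modified signal divided by modified plus unmodified signal, after background subtraction. Include a reaction without enzyme, and scale up the condition that gives adequate product for the least donor.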